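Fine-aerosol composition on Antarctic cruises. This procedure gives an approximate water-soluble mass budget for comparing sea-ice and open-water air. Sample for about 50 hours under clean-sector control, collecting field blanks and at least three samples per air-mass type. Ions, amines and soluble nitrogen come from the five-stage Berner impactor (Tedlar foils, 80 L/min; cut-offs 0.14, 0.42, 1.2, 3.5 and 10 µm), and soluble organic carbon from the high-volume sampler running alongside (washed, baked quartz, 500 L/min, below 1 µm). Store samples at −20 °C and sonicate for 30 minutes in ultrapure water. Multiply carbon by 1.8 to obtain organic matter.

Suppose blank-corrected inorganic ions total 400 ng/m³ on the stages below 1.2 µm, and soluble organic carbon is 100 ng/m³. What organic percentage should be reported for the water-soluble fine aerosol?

Your carbon converts to 100 × 1.8 = 180 ng/m³ of organic matter. Adding 400 ng/m³ of ions gives 580 ng/m³, of which 31% is organic. What needs checking is whether the two samplers are comparable enough to add their results.

The different flows drop out once each mass is divided by its own air volume, but the cut-offs don't quite match. The ions include particles between 1.0 and 1.2 µm, where sea salt is becoming abundant, while the carbon excludes them. That slice is about a sixth of the 0.42 to 1.2 µm stage on a logarithmic scale. If it held a rough 10 to 20% of all your fine ions, matching the cuts would raise the organic share to 33 to 36%. Reaching even 40% would require about a third of the ions to lie in that narrow slice, which is unlikely.

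The substrates also behave differently. Quartz can adsorb organic vapours that field blanks don't fully capture, and particles can bounce from foils. However, each quartz filter samples about 1,500 m³, which helps dilute an adsorption artefact that tends to saturate, and humid marine particles generally stick well. Even if a fifth of the carbon were adsorbed vapour, the share would fall only to about 26%. That bias also runs opposite to the cut-off effect. Neither is large enough to undermine an approximate budget, although I wouldn't interpret a difference of just a few points between air masses.

Report about 31% organic matter, or roughly 30%, for the water-soluble fine aerosol. State that it uses a factor of 1.8, with carbon collected below 1 µm and ions below 1.2 µm. Don't add the amines or any methanesulphonate separately, since their carbon is already included in the soluble organic carbon.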